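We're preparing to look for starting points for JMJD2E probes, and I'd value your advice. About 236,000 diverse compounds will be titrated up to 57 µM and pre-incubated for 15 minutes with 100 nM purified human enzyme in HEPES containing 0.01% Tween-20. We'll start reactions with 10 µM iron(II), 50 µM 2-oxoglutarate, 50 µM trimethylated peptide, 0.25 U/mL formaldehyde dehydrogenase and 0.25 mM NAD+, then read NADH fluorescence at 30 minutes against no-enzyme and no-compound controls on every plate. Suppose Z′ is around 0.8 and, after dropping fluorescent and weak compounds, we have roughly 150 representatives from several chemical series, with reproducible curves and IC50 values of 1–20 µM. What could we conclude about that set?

Your signal depends on two enzymes, so I would first compare their rates. At roughly one or two turnovers per minute, JMJD2E makes 0.1–0.2 µM formaldehyde per minute, or 3–6 µM overall, leaving ample peptide, 2-oxoglutarate and NAD+. The dehydrogenase has a nominal capacity of 250 µM per minute. Even well below substrate saturation, it should clear formaldehyde in about a minute. Halving your 30-minute signal would therefore take roughly 95% inhibition of it, requiring potency around 0.05–1 µM. That is unlikely across several unrelated series.

Iron is less buffered. At 10 µM, it could be depleted by strong chelators toward the weaker end of your IC50 range, though hardly by 1 µM compound. These would still suppress demethylation, but would be poorer starting points than compounds binding the active-site metal.

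You can reasonably conclude that most of the set inhibits JMJD2E-catalysed demethylation under these conditions, giving you several credible starting series, with few if any dehydrogenase inhibitors. I would confirm representatives by peptide mass spectrometry and vary iron and 2-oxoglutarate to sort out mechanisms. Selectivity and cellular activity remain to be established.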